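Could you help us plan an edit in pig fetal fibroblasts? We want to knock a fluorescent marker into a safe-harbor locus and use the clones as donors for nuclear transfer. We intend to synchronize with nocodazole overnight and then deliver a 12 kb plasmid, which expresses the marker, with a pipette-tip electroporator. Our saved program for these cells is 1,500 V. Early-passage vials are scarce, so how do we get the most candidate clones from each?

Spend part of one vial on choosing the voltage for synchronized cells, because your saved program may be too harsh for them. In a line of mouse embryonic fibroblasts, overnight nocodazole followed by a large plasmid at 300 V in a 4 mm cuvette kills most of the cells. With 15 hours of drug and 250 V, upwards of 80% live. Findings differ among laboratories, and you have another species and another instrument, so you need your own answer.

Do not copy the 250 V figure, since the field depends on electrode geometry. Use the proportion as a starting guess: 0.83 × 1,500 V is about 1,250 V.

1. Make one concentrated, ethanol-washed plasmid preparation for all samples, so that DNA quality cannot explain a difference.
2. Synchronize one culture exactly as you will for editing. The mouse recipe is 700 ng/ml for 15 hours, but use a dose and time established for your pig cells if you have them.
3. Collect the cells floating in the medium as well as those on the dish, because arrested cells detach easily. Wash and count them.
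4. Prepare three portions with matching live cell numbers and DNA amounts, in your instrument's normal buffer.
5. Pulse one at 1,250 V and one at 1,500 V, with the same tip size, pulse width and pulse number. Plate the third without pulsing.
6. After a day, count the live cells. The unpulsed portion shows how many survive the drug and handling, so express survival relative to it.
7. Multiply each live count by its fluorescent fraction. A high percentage is of little use if few cells remain to form clones.

Before nuclear transfer, confirm both insertion junctions and a normal karyotype in your chosen clones. For the editing run, commit the remaining vials to 1,250 V if it produces more live fluorescent cells, and keep 1,500 V if it fails to.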